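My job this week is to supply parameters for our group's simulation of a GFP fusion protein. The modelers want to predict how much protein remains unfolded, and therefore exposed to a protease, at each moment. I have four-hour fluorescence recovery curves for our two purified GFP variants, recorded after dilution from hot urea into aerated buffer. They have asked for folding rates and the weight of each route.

I must avoid equating dark with unfolded. Immature GFP can apparently refold and only later oxidize, typically giving 10–20% of recovery at roughly 0.02 min⁻¹. Entering that as folding would exaggerate protease exposure. I will fit three exponentials, then measure each variant's reoxidation rate by denaturing with 5 mM dithionite and diluting into aerated buffer lacking it. If that rate matches the third, the modelers get only k1 and k2, weighted by A1/(A1 + A2) and A2/(A1 + A2). Otherwise, I will investigate trapped intermediates or aggregation before sending anything.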